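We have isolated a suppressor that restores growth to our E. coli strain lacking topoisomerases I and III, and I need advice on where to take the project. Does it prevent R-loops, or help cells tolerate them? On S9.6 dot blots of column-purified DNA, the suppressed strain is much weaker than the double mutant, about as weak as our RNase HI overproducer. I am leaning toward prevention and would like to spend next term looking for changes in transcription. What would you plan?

First establish that hybrids actually fell. Your suppressor might instead have lowered double-stranded RNA, another S9.6 target that can outlast RNase A. Resemblance to the overproducer is no safeguard, because RNase HI overproduction can lower that contaminant as well.

1. Take duplicate 300 ng portions of DNA from the wild type, double mutant, suppressed strain and overproducer.
2. Treat all eight with 2 units of RNase III in its buffer for three hours at 37°C, including RNase H in one of each duplicate.
3. Recover the DNA by phenol/chloroform extraction and ethanol precipitation, then probe equal amounts on a single membrane.
4. For each strain, calculate hybrid as the signal with RNase III alone minus the signal with both enzymes. The latter should be barely visible. Otherwise, repeat with more enzyme.

If this value drops in the suppressed strain, pursue reduced formation or faster removal of hybrids. If it stays high, tolerance becomes the better lead. Even a blank result leaves room for rare or short-lived R-loops, since you see only what survives extraction.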